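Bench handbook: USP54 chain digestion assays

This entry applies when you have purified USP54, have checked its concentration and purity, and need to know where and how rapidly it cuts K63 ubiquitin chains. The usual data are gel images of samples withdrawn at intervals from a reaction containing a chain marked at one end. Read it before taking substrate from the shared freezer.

Most people would reach for FlAsH-labeled tetracysteine chains and add enzyme until products appear. Avoid this, because FlAsH hampers USP54 and the extra enzyme disguises the lost activity.

1. Select chains with one C-terminal cysteine on the proximal ubiquitin, even if you must build them. A unique labeling site makes the products identifiable.
2. Treat them with TAMRA–maleimide (1.1 equivalents, PBS, 1 mM TCEP, one hour, room temperature). This marks the end without an arsenical.
3. Add 5 mM DTT, then dialyze and run size exclusion, because leftover maleimide could attack the enzyme's cysteines.
4. Choose the USP54 concentration on 3 µM unlabeled chains, trying 300 nM first, so that no dye influences the choice.
5. Compare both substrates by Coomassie in matched reactions, since any label can interfere. Investigate a lag with tag-only and free-dye controls.
6. Image early samples for fluorescence, because later cuts obscure the order. With trimer, a glowing monomer means proximal cleavage and a glowing dimer means distal cleavage.
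7. Fit the fraction of starting chain left to exp(−k_obs·t). Call the rate apparent, as it depends on your conditions.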